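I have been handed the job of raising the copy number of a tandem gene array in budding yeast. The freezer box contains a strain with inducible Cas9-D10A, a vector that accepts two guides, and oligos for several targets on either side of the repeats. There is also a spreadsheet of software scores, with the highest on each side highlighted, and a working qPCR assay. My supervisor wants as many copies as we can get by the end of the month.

My first impulse is to clone the highlighted guides, but that assumes two things I cannot rely on. Software scores predict expansion poorly, and good solo guides need not make a good pair. Two strong nicks may yield less than their sum, or nothing. What I want is one strong nick facing a gentler one.

So I need real strengths first. I can rank the candidates by single-nick expansion, or shortlist them with a plasmid reporter whose fluorescence is restored by nick-induced recombination. The best becomes my anchor. For the opposite flank, I will take a guide with about a third to half of its rate. I will also try a feeble one, since doing almost nothing alone does not stop a guide from boosting the anchor considerably.

Next I should look at the map. I want a replication origin within the repeat, because it helps. I also need to remeasure every guide in the finished strain, as a target that is strong elsewhere can be weak in its new position.

That gives me each pair, its two singles and a no-guide control, with at least three cultures apiece, induced for about three days. I will log densities at every passage and add up log2(final density / initial density) to get generations. My rate is the change in mean qPCR copy number divided by those generations.

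Dividing the pair's rate by the summed solo rates gives synergy, and I will test the interaction with a two-way ANOVA, corrected for multiple comparisons. Still, absolute gain picks the winner, since tiny solo rates flatter the ratio. If things stall, I will weaken one side.

This advice rests on few pairs and fixes no ideal ratio, so I will run the highlighted pair alongside mine. Finally, I will confirm tandem structure by long reads and choose clones by phenotype.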